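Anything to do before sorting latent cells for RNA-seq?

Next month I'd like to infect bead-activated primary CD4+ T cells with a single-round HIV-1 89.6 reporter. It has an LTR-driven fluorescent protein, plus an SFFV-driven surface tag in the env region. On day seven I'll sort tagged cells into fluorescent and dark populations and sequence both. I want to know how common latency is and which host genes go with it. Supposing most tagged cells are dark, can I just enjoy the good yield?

Best answer: A mostly dark population is just what that vector layout can create. Most of env is intron as far as tat and rev are concerned. With SFFV in that intron, 89.6 makes little tat/rev RNA, and the majority of infected, activated T cells stay silent past your sorting day. The longer intron may be to blame, or the cassette's promoter or sequence. You could end up sequencing cells that would have been active with a different reporter.

Not every lab gets the same result, so spend a few days on your own plasmid before paying for libraries.

Start with parallel transfections of the reporter and the unmodified construct it came from. Collect RNA from both at the same time, DNase-treat it, and confirm with no-RT wells that plasmid isn't contributing. Quantify spliced tat and rev by RT-qPCR, using one assay that detects both and one specific to each. Express each result relative to gag, then as a fraction of the parent's value.

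If you find a large shortfall, move the SFFV cassette downstream of the second coding exons and run those assays again. With a downstream 89.6 design that also shortens the intron and lacks Nef, expect most infected cells to be active. Rev RNA and Vpr remain below parental levels in that design, so record those differences, and the missing Nef, when interpreting host expression. It isn't established that you have to give up Nef.

Next, try several dilutions on each donor's cells, since raising the inoculum can lower the latent share. Graph the fluorescent fraction of infected cells against the percentage infected, and use those curves to match total infection across donors and constructs.

Then let the RNA result pick your vector. If the original is near parental levels, book the sort with it. If it falls far short, sort from the downstream version once you have retested it, and start with more cells to allow for a smaller dark population.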